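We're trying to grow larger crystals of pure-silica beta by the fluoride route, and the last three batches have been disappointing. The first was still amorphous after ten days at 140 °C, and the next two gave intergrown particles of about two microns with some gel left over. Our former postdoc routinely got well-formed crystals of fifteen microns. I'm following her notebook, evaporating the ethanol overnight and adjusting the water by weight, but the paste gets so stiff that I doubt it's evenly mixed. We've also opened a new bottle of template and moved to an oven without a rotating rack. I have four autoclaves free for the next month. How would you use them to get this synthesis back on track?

I'd spend the first round separating template from mixing, with the gel as my main suspect. Uneven water and fluoride would explain both leftover gel and patches of heavy nucleation. First titrate the new template and compare its label with the old one, since a different strength or absorbed carbonate upsets the balance with HF.

Make two gels, one with the new template and one with the old or a different lot. Use her ratios, which should be near 1 silica, 0.55 TEAOH, 0.55 HF and 7 to 8 water. Evaporate past the target weight and add water back, since leftover ethanol otherwise counts as water. Add HF last and knead with a PTFE spatula for ten minutes, in the hood with full HF protection and calcium gluconate handy.

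Split each gel between a static autoclave and one rotated in a borrowed oven, and run for fourteen days at 140 °C, checked with an independent thermometer. If only one gel works, blame the template. If only rotation works, replace the rack. If all work, it was mixing. Without a rack, compare water ratios of 7.5 and 10 instead.

Use the second fortnight to duplicate the winner and try two slightly wetter gels, which usually give larger crystals more slowly. If everything stalls, add about 1% of her crystals as seeds, accepting a smaller size.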